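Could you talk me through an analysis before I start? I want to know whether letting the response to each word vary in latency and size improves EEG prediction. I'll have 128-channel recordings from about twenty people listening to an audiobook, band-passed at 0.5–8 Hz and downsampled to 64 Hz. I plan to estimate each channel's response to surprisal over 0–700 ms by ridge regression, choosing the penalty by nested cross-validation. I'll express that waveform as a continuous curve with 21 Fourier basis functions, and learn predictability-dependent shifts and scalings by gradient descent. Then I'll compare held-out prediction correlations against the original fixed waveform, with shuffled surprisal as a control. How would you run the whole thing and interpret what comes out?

Let's start with whether 21 basis functions can carry the waveform. They give us a constant and ten sine-cosine pairs over 700 ms, reaching about 14 Hz. Our data stop near 8 Hz, so we should lose very little. Mismatched endpoints could cause slight ringing, but we can confirm that the unshifted reconstruction predicts as well as the ridge waveform.

Next we ask what a gain would mean. Scaling alone could help by capturing a nonlinear relation between surprisal and amplitude, so we need a scaling-only model before crediting latency. That affects the interpretation, but the overall comparison remains fair.

So we can go ahead. We split the recording into contiguous segments and learn the penalty, template, shifts and scalings entirely within the training data, giving every model the same onset and envelope regressors. We then score fixed, scaling-only, shift-only and full models on identical held-out segments and compare them within participants. For the control, we refit with shuffled surprisal driving the shifts and scalings. If the full model beats both the fixed and shuffled versions, predictability-linked variation improves prediction, probably by a small margin. If it also beats scaling alone, timing contributes, although correlated properties such as word duration could be the underlying cause.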